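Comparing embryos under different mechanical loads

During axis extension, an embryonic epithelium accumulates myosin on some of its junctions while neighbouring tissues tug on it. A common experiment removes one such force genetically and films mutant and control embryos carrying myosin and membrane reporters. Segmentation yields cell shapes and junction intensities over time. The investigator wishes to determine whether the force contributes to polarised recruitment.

Junctions turn towards a pull. When this brings myosin-rich junctions nearer a body axis, any score referred to that axis increases, even at constant myosin. An offset of 15° costs a projected score about 13%, and one of 30° costs half. Strength and alignment must therefore be measured separately.

Begin with recordings matched for fluorophore dosage and imaging. Register them to the start of extension, and confirm the registration with an unaffected event, such as the first lateral ectoderm divisions in flies. Time courses of cell elongation, cell orientation and junction orientation then reveal when geometry differs between genotypes.

Next, describe the mean junction intensities of every cell in every frame by

I(θ) = m + a·cos2θ + b·sin2θ,

where θ is the junction's angle from the anteroposterior axis. The unprojected amplitude is A = √(a² + b²). It is essential to obtain A cell by cell. Averaging a and b beforehand makes a poorly aligned tissue appear weakly polarised, which recreates the original error. The primary comparisons are A and dA/dt, with the embryo as the replicate, accompanied by mean junctional density.

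Alignment is given by the absolute value of δ = ½·atan2(−b, −a), the departure of enriched junctions from the dorsoventral axis. A difference present in A·cos2δ but absent from A points to alignment.

Two controls follow. Permuting intensities among each cell's junctions estimates how much amplitude noise produces in each genotype. Comparing length and intensity changes on junctions parallel to the pull tests stretch directly. Enrichment predicts faster density gain than in unstretched tissue of the same stage, whereas equal density suggests that dilution is being offset.

The evidence is limited and differs between laboratories, so perform these controls in each new system, and give confidence intervals without declaring mechanosensitivity absent. Projection remains valid when orientation distributions agree, or when polarity along an axis is itself the question.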